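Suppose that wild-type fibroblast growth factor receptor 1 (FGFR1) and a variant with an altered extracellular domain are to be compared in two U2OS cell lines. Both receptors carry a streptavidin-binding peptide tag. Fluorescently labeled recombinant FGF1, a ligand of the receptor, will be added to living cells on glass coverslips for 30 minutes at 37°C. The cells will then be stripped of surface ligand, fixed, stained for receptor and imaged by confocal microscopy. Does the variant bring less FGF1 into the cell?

The signal in an uptake image arises when labeled ligand binds at the cell surface and is carried into endosomes. Once surface ligand has been stripped away, the fluorescence inside the cell reflects what was taken up and retained.

A streptavidin-binding tag often serves another purpose, which is to capture the receptor on streptavidin-agarose. In those pull-downs, recombinant FGF1 binds strongly to the beads themselves. Denaturing elution releases it along with receptor-bound ligand, so even an inactive variant can appear to bind. Such experiments require a test of the ligand on empty resin.

Here, FGF1 is given to cells on coverslips and measured where it lies. It never meets resin, and the tag does not change that. There is no bead signal to correct and no reason to change ligand.

Image both lines with identical settings, outline each cell, and subtract the usual image background. Compare internal FGF1 fluorescence between cells with similar receptor staining, across independent experiments. Carry out the uptake assay with FGF1 as planned.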